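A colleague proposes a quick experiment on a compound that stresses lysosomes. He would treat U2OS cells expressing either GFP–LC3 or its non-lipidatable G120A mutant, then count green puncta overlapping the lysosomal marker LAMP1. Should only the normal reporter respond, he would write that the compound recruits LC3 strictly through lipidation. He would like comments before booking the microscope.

Comparing the two reporters in unmodified cells is where nearly everyone would start, but it cannot support the word "strictly". In HeLa cells carrying poliovirus, dengue or Zika, G120A barely forms puncta, yet it does form them when those infections take place in ATG5 knockouts. Whether a compound can do the same in U2OS cells is unknown, so I recommend a short check first.

He should extract treated and vehicle-treated cells with saponin and blot what remains for endogenous LC3 and a membrane loading control. More retained LC3-I would mean distrusting a diffuse mutant and moving to knockouts. A rise confined to LC3-II would let him say that the data fit lipidation dependence.

His stronger sentence needs knockouts either way. He should express each reporter at matched levels in verified ATG5 knockout and parental cells, subtract their respective vehicle counts, and add a p62 stain to help identify aggregates. If both reporters reach lysosomes in the knockout, he should drop the claim. If only normal GFP–LC3 in parental cells responds, with the target lysosomes still present in knockouts, he can keep it.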